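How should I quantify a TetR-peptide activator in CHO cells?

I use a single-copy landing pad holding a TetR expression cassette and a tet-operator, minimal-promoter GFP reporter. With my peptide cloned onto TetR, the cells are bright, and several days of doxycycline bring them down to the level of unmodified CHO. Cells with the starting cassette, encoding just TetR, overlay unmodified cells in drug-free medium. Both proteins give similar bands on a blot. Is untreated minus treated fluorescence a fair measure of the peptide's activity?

It is fair for your cells. The thing to ask with this assay is whether the DNA-binding protein produces any signal without a domain attached. That can happen in Plasmodium berghei, for example, where TetR alone can drive a tet-operator reporter. Drug treatment removes the whole fusion from DNA, so the subtraction then overstates what the domain does.

Your starting cassette answers the question. It puts a similar amount of TetR in cells with the same reporter at the same site, and they are dark without drug. Go ahead with your analysis as follows.

1. Grow peptide-fusion, starting-cassette and unmodified cells in parallel, at similar density, with and without doxycycline. Keep your treatment long enough for existing GFP to clear.
2. Run a constitutive GFP line for scale. An operator-free version of the fusion line will establish that the effect requires the operators.
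3. Gate live single cells identically and record mean fluorescence.
4. Calculate activity as untreated fusion minus treated fusion. In your system this gives the same answer as subtracting the starting-cassette cells, because both references are at autofluorescence. Don't divide by the starting cassette's background-subtracted signal, which is just noise around zero.
5. Repeat on independent days, and use those replicate means to test that the fusion exceeds the starting cassette.
6. State separately what fraction of the above-background signal doxycycline removes. That tells readers how tight the switch is.

Include the blot and the overlaid histograms when you write it up. If the difference is significant, you can say that the peptide activates this reporter in CHO cells, with no further correction.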